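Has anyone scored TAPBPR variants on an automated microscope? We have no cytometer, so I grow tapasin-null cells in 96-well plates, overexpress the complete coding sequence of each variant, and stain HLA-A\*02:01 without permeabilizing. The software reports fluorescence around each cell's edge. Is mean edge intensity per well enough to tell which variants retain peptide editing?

Edge fluorescence builds up whenever TAPBPR helps HLA reach the membrane, whether or not it edits. With its own anchor and tail, TAPBPR stays mostly inside, where it probably chaperones nascent HLA. Even the TN6 mutant, defective in binding folded HLA, should therefore give bright edges.

Replace that anchor and tail with the HLA-G transmembrane domain so your variants can reach the surface. Put wild-type and TN6 chimeras on every plate, and score (variant − vector)/(wild type − vector). Treat this as an editing proxy only when wild type rescues and TN6 falls near zero.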